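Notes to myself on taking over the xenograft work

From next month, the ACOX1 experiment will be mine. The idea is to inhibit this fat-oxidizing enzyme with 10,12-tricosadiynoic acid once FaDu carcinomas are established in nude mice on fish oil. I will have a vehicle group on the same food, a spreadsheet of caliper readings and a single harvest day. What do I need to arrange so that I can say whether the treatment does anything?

I should count the surviving cancer cells as well as measure the lumps. With this drug, established FaDu tumors in fish-oil-fed nude mice show fewer non-necrotic cancer cells in sections, yet calipers can't tell them from controls. My spreadsheet alone would lead me to write "inactive."

That means having 4% paraformaldehyde ready at harvest and booking paraffin embedding and 5 µm sectioning. I need a pan-keratin antibody to pick out carcinoma cells and Hoechst for nuclei. Someone else should code the slides. Then I'll scan each entire section at 20×, count the keratin-positive cells outside necrosis in QuPath and compare the two groups. The tissue is fragile on this diet, so I'll keep a tally of tears.

My bench mate is bound to ask, "Are you sure that will give you the real answer?"

Not entirely. It does pick up what calipers miss in this very model, but torn tissue and biased scoring could inflate the difference, and a slice may not speak for the whole mass. I'll score blind, recut if the difference follows the tears, and present counts and sizes together.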